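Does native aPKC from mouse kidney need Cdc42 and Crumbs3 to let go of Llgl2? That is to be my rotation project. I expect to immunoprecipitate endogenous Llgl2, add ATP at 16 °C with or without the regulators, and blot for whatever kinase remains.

I should preload some beads with 10 μM ADP and 10 mM MgCl₂ before adding 100 μM ATP. With the overexpressed human complex, skipping that step lets ATP alone release most kinase, hiding the regulators' contribution.

Native mouse material may behave differently. I'll compare preloading, mock loading and ADP added with ATP, matching final nucleotides between the ADP samples, and read each at 2.5 and 15 minutes with and without regulators. If only preloading holds the kinase and the regulators free it, I'll adopt it.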